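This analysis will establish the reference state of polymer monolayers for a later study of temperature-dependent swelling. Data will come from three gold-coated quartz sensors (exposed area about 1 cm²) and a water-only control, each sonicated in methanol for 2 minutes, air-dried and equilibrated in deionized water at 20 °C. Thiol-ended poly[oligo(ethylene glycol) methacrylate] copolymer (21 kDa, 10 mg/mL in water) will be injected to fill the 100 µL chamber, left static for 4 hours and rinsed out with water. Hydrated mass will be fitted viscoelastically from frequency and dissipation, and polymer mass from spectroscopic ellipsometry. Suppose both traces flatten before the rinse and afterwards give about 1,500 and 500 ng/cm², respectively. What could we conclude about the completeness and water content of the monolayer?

A plateau indicates saturation only if polymer is still available, so the first question is whether one static filling could run out. The chamber holds 100 µL at 10 mg/mL, or 1 mg of polymer, while 500 ng/cm² on 1 cm² accounts for 0.5 µg. That is a 2,000-fold excess, and adsorption lowers the concentration by only 0.05%. Even if just a tenth of the chains carried a reactive thiol, supply would be ample. The amount bound is contained in the nearest 0.5 µm of solution, which diffusion replenishes in well under a second, so the lack of flow does not limit coverage.

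Flattening of both traces will therefore be read as the layer reaching its own limit, where attached chains hinder the arrival of others. Values will be taken after rinsing, which removes loose polymer and the contribution of the solution's viscosity and refractive index. They will be corrected for drift in the water-only control and reported as the mean and spread of the three sensors.

At 21 kDa, 500 ng/cm² corresponds to about 0.14 chains/nm², or 7 nm² per chain. Neighbours are then roughly 2.6 nm apart, closer than the diameter of a free coil, as expected for a crowded layer grafted from solution.

The acoustic mass includes polymer and the water moving with it, whereas the ellipsometric mass counts polymer alone. Their difference is 1,000 ng/cm² of water, or 2 g per gram of polymer, and the total implies a hydrated thickness of roughly 14–15 nm.

We would conclude that the monolayer is complete, in the sense of being saturated under these grafting conditions, and is about 67% water by mass at 20 °C. It provides a suitable reference state for the swelling study.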